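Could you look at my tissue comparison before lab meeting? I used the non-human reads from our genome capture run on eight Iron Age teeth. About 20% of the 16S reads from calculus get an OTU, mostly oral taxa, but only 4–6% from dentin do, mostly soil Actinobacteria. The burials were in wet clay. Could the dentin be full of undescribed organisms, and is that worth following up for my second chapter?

It could contain some, as most soils do, but I wouldn't build a chapter on these numbers. Whole human genome capture can itself roughly halve 16S assignment in calculus and cut it further in dentin, so it may explain much of your low rates and exaggerate the gap. The cause is uncertain, but human ribosomal sequences or amplification artifacts may be getting counted as 16S.

Your dentin also most likely holds burial soil bacteria, which reference databases cover much less well than oral ones. Short, damaged fragments assign poorly too. An unassigned read has only failed to match at your threshold.

Before lab meeting, compare assignment rates between tissues within the same read length bins. If the gap shrinks, fragment length explains that part. Then BLAST a few hundred unassigned reads against nt and reclassify against current SILVA. Soil matches support poor database coverage, while human or non-16S matches, low complexity or chimeras mean a filtering problem. Check your blanks too.

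I'd present it as "calculus retains an oral signal, while dentin looks dominated by the burial environment," showing all eight teeth as pairs and noting that the libraries were captured.

If you remain curious, shotgun sequence pre-capture aliquots of two or three pairs at 5 to 10 million reads, with burial soil if available, and process them identically. If assignment rises, capture explains that part. Claiming new ancient organisms would take deeper sequencing, assembled genomes and damage patterns. Otherwise, oral preservation across the two tissues is a safer chapter.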